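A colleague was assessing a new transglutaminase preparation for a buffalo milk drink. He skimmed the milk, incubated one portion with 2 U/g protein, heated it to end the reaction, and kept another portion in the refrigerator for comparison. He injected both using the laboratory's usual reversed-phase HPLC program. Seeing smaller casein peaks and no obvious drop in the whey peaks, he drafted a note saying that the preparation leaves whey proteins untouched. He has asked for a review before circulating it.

The whey claim needs evidence from a different kind of separation. In milk treated with this enzyme, whey peaks can persist or even swell as the monomers are consumed. The probable reason is that cross-linked products elute with them. Casein is so abundant that a small share of its products could cover a substantial whey loss. The interfering species have not been identified, and he will have to test how buffalo milk behaves.

1. He should prepare portions at 0, 1, 2 and 3 U/g, all incubated and inactivated identically. The refrigerated milk is useful for showing heat effects, but the heated portion without enzyme is the proper reference.

2. He should divide each whey area by the reference area. A ratio exceeding one beyond repeatability exposes interference, while a ratio around one could be loss and overlap cancelling.

3. Most importantly, he should load the whole set on a non-reducing 4–20% SDS-PAGE gel with milk protein standards. Whey monomer bands that diminish with dose mean modification, whatever the chromatograms suggest. A numerical loss needs calibrated densitometry, and a remaining band does not establish native folding. Size-exclusion chromatography would serve poorly because casein monomers overlap the whey proteins.

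4. For an overall estimate, he should precipitate casein and denatured whey protein at pH 4.6, filter at 0.45 µm, and determine filtrate nitrogen by Dumas combustion. Protein equals (filtrate nitrogen − non-protein nitrogen) × 6.38, corrected for dilution, and retention equals treated concentration divided by reference concentration. This pools all proteins, including any acid-soluble cross-linked ones, so the filtrate also belongs on a gel.

5. He should claim no meaningful loss only if these independent measurements support it with enough precision.

He can still use HPLC to follow casein conversion against the heated reference. For now, his note should list the whey areas and describe preservation as unverified.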